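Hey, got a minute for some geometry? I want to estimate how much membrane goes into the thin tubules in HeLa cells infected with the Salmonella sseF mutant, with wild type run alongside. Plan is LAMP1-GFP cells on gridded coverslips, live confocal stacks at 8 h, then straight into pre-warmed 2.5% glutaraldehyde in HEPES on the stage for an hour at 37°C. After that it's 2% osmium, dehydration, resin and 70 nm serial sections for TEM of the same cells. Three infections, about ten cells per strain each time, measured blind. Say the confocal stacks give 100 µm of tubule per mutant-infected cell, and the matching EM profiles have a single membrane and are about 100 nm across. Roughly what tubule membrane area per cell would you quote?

Your length comes from living cells and your diameter from fixed ones, so the question is whether they describe the same structure. Thin tubules can break into vesicles during fixation, and if most did, the EM widths would mislead. That is mainly a problem with formaldehyde, though. Warm 2.5% glutaraldehyde applied on the stage crosslinks quickly, and osmium then stabilises the lipid. Your serial sections of the same cells would also reveal a row of vesicles where a tubule had been, so I wouldn't correct for fragmentation.

Dehydration and embedding might shrink the diameter by roughly 10–20%. Area scales linearly with diameter, so that would add only about 3–8 µm² to the true value.

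Treating the tubules as single-membrane cylinders gives π × 0.1 µm × 100 µm, so I'd quote about 30 µm² of tubule membrane per mutant-infected cell, counting the bilayer once and noting that the diameter comes from embedded material. For wild type, use its own dimensions and add the inner membrane wherever the profiles are double.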